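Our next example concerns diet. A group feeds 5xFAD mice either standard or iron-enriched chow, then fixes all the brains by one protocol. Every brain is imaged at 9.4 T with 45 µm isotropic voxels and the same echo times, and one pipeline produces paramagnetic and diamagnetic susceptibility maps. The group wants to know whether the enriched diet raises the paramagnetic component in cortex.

Most people would first compare the cortical means between diets, and here they would be right. Trouble arises when voxel size differs between groups, because coarser DECOMPOSE-QSM reconstructions of fixed amyloid-bearing cortex can raise the paramagnetic mean while lowering diamagnetic magnitude, imitating extra iron. These brains were all scanned at 45 µm, so there is no mismatch to remove. Outline the same cortical region, exclude vessels and artifacts, and take one mean per mouse. Report the group difference with its confidence interval, and use ferritin staining to support any claim about iron.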